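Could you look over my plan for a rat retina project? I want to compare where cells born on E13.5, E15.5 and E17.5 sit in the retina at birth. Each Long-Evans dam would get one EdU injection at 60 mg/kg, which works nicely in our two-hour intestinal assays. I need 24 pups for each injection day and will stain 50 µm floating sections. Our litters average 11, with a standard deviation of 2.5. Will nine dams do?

Nine may well do, provided you bring the dose down. Your intestinal assay ends before EdU can do much harm over later divisions, whereas these embryos must keep growing for days. Above about 25 mg/kg, even one injection can leave a rat with fewer newborns, so I would not count on 11 per litter at 60 mg/kg. Injecting late is no dependable protection.

First, switch all three groups to 25 mg/kg, taking the sperm-positive day as E0.5. Litters are generally close to normal at 10 to 25 mg/kg, and neurons remain clearly labeled. This matters more than anything else below.

Second, estimate pups per dam as m = 11 × r, with r being the fraction retained. Assume for now that r is about one.

Third, require n × m − 1.645 × 2.5 × √n ≥ 24 for roughly 95% assurance in each group. Three dams give about 26, so you need three independent litters per day, or nine altogether. If a high dose were to halve your litters, purely as an illustration, you would need about twice as many.

Fourth, bring in a few dams ahead of the rest. The dose guidance is thin and comes from Sprague Dawley brain, so check births against your records and inspect the retinal signal. Cortex from the same pups is a handy control, as early injections should mark deep layers and late ones upper layers.

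Fifth, permeabilize the sections and stain for 30 minutes in PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, freshly combined in that order. Do any in situ hybridization beforehand.

Finally, adjust before completing the order. Faint cells call for better detection first, while bright cells in small litters call for a dose nearer 10 mg/kg. When updating r, count any lost litter as zero.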